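A glance at stained HEK293 cells suggests that Wnt signalling proteins naturally form one giant complex. In fact, an adenoviral protein left from the line's creation herds them together. Any long-used stock may hold such a passenger, whose effects are mistaken for the biology under study.

Exercise.

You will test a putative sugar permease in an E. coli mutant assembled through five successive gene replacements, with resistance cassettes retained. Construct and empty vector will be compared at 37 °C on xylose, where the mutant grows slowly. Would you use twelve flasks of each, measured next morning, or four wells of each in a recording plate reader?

Solution. Like HEK293, this host has a long past and is presumed to contribute nothing. Its passenger could be a prophage. In another engineered strain, GR536, empty pBAD30 promotes lysis by ϕ80, and cloning an irrelevant gene reduces it, mimicking rescue. Your pair may be innocent, but extra flasks would only repeat any such error.

Choose the reader, and use it to learn whether the empty vector harms the host. Add plasmid-free and inactive-insert wells, and repeat in rich medium. Read every six minutes, seeking dips below OD600 0.25 on a linear scale, and test supernatants for plaques on a sensitive strain. If only the empty vector falters, replace it with the inactive insert before judging the permease.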